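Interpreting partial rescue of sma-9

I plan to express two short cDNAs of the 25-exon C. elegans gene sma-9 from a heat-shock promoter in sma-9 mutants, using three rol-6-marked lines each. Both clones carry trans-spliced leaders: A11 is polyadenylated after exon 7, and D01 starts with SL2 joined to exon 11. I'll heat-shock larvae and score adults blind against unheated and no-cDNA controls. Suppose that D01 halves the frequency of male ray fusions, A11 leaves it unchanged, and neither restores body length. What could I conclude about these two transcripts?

My first question is whether these clones are real transcripts or fragments of the long message. Reverse transcriptase often stops early, but that leaves a bare 5′ end. It doesn't attach a 22-nucleotide SL2 leader precisely to exon 11. That would take a rare template switch landing on a splice acceptor, whereas ordinary trans-splicing explains it directly. A11's leader likewise supports its 5′ end. Its 3′ end could reflect oligo(dT) priming on an internal run of roughly eight or more adenines, which a glance at the genomic sequence would check. Without such a run, I have little reason to doubt either clone.

Next I compare how long expression lasts with how long it is needed. A heat shock gives a burst of transcription and, at a rough guess, several hours to a day of protein. Ray identities are settled within a fairly short late-larval window, while body length accumulates over three or four days. A pulse could therefore cover much of the first process and little of the second. The promoter also varies in strength between tissues, and arrays are mosaic, so halving the fusions is a credible effect even for a fully active product.

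Could heat or rol-6 produce the improvement? Heated no-cDNA animals share both, unheated siblings share the array, and three lines make an array peculiarity unlikely. Those comparisons cover that concern.

I would conclude that D01 encodes a product sufficient, when overexpressed, to supply part of sma-9's ray-patterning function in this mutant background, without needing exons 1–10 in the transgene. A11 shows no activity under these conditions, although I'd need to confirm its protein is made before calling it inactive. The result fits tissue-specific isoform functions, but it doesn't show that endogenous D01 is required for rays, or that neither transcript contributes to size. For size, I'd try sustained hypodermal expression with a full-length positive control.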